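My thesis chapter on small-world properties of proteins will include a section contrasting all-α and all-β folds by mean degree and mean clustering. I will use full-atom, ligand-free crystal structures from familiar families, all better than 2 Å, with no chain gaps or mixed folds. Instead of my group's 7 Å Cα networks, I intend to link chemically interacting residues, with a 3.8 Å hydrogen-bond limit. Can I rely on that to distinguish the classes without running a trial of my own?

**Answer:** Yes. This construction is known to work for structures of the kind you describe. Expect about nine in ten or more to be classified correctly.

**Fault it avoids:** In Cα networks built at 7.0–8.5 Å, the two classes overlap in mean degree and clustering. The cutoff is responsible, so a chapter based on your group's networks could wrongly conclude that these measures are blind to fold class. Cα networks do separate the classes near 5.5 Å, but the window is narrow and collapses by 5.0 Å. Chemical links leave much more room, which makes them the right choice when you won't be tuning.

**Procedure:**

1. Ignore hydrogens and make each residue a node.
2. Join two residues if any of these conditions holds:
   - They are consecutive in the chain.
   - A hydrogen-bond donor and acceptor are within 3.8 Å.
   - Side-chain carbons of Ala, Val, Leu, Ile, Met, Phe, Trp, Pro or Tyr are within 5.0 Å.
   - Side-chain nitrogen and oxygen atoms of Arg, Lys, His, Asp or Glu are within 6.0 Å.
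   - Disulfide sulfurs are within 2.2 Å.
3. Compute mean degree, k = 2E/N, from E links and N residues.
4. For each residue, compute 2t/[d(d−1)], where d is its degree and t counts links among its neighbours. Average these values to get C.
5. Plot C against k, and call proteins above C = 0.915 − 0.0564k all-α and those below it all-β.

**Settings to preserve:** The hydrogen-bond limit matters most. Separation is visible from 3.4 to 5.0 Å, weakens above 3.8 Å and fails at 3.2 Å. Small changes to the hydrophobic limit make little difference. Don't simplify the rules to all heavy-atom contacts within 5.0 Å, as that network does not separate the classes.

Build the section on the 3.8 Å chemical network, and state the linking rules beside the figure.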